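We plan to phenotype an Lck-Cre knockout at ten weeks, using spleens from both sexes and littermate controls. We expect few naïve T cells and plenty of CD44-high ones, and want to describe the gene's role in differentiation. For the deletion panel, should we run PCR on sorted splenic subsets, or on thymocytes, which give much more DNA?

Your comparison sets a depleted population beside one that seems to thrive. Whenever a harmful change misses a few cells, and there is room to regrow, those few can replace the rest. A sample taken before that competition won't reveal who won.

Thymocytes are that early sample. They could show excellent deletion while the splenic CD44-high cells retain the gene, and you would wrongly credit its loss with promoting memory. Such refilling occurs with CD4-Cre, in both lineages, even in young mice with normal CD44-high frequencies. With your driver it is a suspicion to test.

So use the spleen. Sort naïve, CD62L−CD44+ and CD62L+CD44+ cells from both CD4 and CD8 lineages, and run genomic PCR that distinguishes floxed from deleted alleles. If the CD44-high cells are undeleted, report mutant cell loss with compensatory outgrowth, and make no claim that mutants become memory cells.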